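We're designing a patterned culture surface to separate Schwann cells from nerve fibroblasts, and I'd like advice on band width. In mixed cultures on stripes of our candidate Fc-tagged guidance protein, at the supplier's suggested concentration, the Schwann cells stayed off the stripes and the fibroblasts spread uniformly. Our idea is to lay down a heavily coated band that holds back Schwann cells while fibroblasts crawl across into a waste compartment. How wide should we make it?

A uniform spread beside clear avoidance can arise in two ways. The fibroblasts may ignore the protein, or they may sense it at a level too low to stop them. Arrest can need more protein than repulsion, so your heavy band might catch the very cells you want to cross it.

Settle concentration before width. Repeat the stripes at the suggested dose and at least fivefold above it, including your intended band coating. Pair every dose with Fc alone at the same molarity and clustering antibody level. For each cell type, measure cell bodies per area and take D_on/(D_on + D_off), checking that controls remain close to 0.5.

If fibroblasts score above 0.5, record movies to see whether they stall. If they stay neutral, look for a downstream signaling difference between lanes, which would warn that more protein could change their behavior.

This concern comes from limited work in neurons and may not hold for your cells. Test widths once you have a coating that repels Schwann cells and that you have watched fibroblasts cross.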